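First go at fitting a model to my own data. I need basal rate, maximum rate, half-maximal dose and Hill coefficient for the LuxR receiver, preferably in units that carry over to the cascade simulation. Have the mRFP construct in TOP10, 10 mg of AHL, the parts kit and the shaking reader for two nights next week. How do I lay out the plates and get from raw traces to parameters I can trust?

Run the same full dose response on both nights, including a constitutive mRFP reference so you can report relative promoter units (RPU). J23101 is the usual choice, with backbone, RBS and ideally the LuxR cassette matched to your receiver, so sort that out this week.

Assuming 3-oxo-C6-HSL, 10 mg in 4.7 mL DMSO gives 10 mM. Freeze aliquots. Across the columns, use zero and eleven threefold dilutions from 1 µM, keeping solvent constant. Give six rows to three colonies in duplicate, one to the reference, and one to plain TOP10 and blanks. The reference row gets solvent only, because LuxR with AHL can repress J23101, which would inflate your maximum and distort the curve. Use M9 with glycerol, thiamine and casamino acids, since TOP10 needs leucine. Start exponential cells at OD 0.02 in 200 µL, lidded, at 37 °C. Read OD and fluorescence (584/610 nm) every ten minutes at fixed gain, preferably using OD700 because mRFP absorbs near 600.

Subtract backgrounds, then calculate the fluorescence slope divided by OD over an exponential window, skipping the first two hours for maturation. Divide by the same AHL-free reference value at every dose. Fit rate = basal + (max − basal) × A^n/(K^n + A^n), where A is dose, using log residuals and fitting each colony separately. Expect a nanomolar K and n around 1 to 2.

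Trust the parameters if both plateaus are covered and the nights agree, recentring the second night's doses if necessary. Record growth rate too, as your simulation needs it for dilution.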